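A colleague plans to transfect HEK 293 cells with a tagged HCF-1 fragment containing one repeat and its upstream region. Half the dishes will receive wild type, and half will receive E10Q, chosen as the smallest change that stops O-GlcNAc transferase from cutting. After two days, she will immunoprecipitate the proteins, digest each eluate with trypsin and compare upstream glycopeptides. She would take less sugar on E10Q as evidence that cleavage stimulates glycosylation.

The uncleavable control needs to change. Substituting glutamate 10 lowers upstream glycosylation enough to see by mass spectrometry, even when the replacement is glutamine or aspartate. Yet glycosylation stays almost at wild-type levels when cutting is prevented by disrupting docking. She would probably get her expected result and draw the wrong conclusion. The likely explanation is that cleavage-site mutants, which bind the enzyme more tightly in vitro, keep it from nearby targets in cells.

I recommend the following revision.

First, make the main control a docking mutant, with repeat threonines 17, 19, 21 and 22 changed to alanine and glutamate 10 intact. This works because the upstream region can bind the enzyme by itself. Back it up with a construct missing the entire recognition sequence, including those threonines.

Second, inspect tryptic coverage before placing the order. Stretches rich in serine and threonine may need engineered lysines to yield usable peptides. Any such lysines belong in every construct, and she should verify that they leave cleavage and overall glycosylation unchanged.

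Third, express both controls beside wild type at matched levels, and confirm on a blot that neither yields a cleavage product.

Fourth, resolve the eluates on a gel before digestion. The wild-type precursor, its cleavage product and each mutant should go through LC-MS/MS as separate samples.

Fifth, quantify an identical upstream peptide in all samples. Add up the signals of its unmodified and glycosylated forms, then divide each glycoform's signal by that sum. She should specify the peptide in her report, since the effect is best established for a single upstream peptide.

E10Q can stay as a demonstration that the site gets cut, but a decrease seen only there should be reported as a mutation artifact. She should base her answer on the docking mutant and deletion, reading their agreement with wild type as showing that cleavage contributes little.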